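A hasty reader of a glowing mouse lymph node would declare that a fluorescent tumour had spread. Yet resident cells collect and retain the tumour's fluorescent protein even when no cancer cell arrives, and tumour-free controls cannot reveal this. Any collector of a travelling label can be mistaken for its source.

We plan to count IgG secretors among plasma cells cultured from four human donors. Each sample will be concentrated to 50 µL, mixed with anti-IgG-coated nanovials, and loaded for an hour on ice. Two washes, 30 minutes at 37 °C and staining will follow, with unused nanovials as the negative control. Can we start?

This plan also places collectors within reach of someone else's product.

- The tumour corresponds to the secretors, which leak IgG even when cold.
- The resident cells correspond to nanovials holding non-secretors.
- The tumour-free mouse corresponds to unused nanovials, which never see the leak.

The count will run high while the control looks clean. A stain can identify the misleading cells in a node, but no stain tells borrowed IgG from an occupant's own, and washing cannot dislodge it.

Amend the plan first. Add about 1.4 µg of unconjugated anti-IgG in 5 µL to each suspension, giving roughly 25 µg/mL, before mixing with nanovials. Wash it out cold on a 20 µm strainer so that it cannot compete after warming. Retain the 30-minute collection, since extending it risks saturating the nanovials.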